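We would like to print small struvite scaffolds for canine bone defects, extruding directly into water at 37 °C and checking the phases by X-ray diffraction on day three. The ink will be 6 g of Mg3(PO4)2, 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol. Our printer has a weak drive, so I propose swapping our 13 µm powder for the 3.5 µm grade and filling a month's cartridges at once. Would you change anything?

Swap only a quarter of it, using 4.5 g of coarse powder and 1.5 g of fine. In this recipe, a complete swap more than doubles extrusion force and loses about nine tenths of the three-day struvite. You get roughly three times as much dittmarite, a less hydrated phosphate, and no less leftover powder.

The blend sacrifices some struvite, but it holds together better under water and, when fresh, takes about a third of the force of coarse paste. After a month that force is four to five times higher, so test an aged cartridge in your printer before stockpiling any. If it is too stiff, see whether drying the powders and glycerol before mixing helps. A narrower barrel with a wider nozzle will also ease the load.

Thin strands may set differently from bulk specimens. Make coarse, blended and fine versions at your strand thickness, by hand if necessary, and compare their diffraction patterns at three days. Meanwhile, develop the print with the blend, mixed on the day you use it.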